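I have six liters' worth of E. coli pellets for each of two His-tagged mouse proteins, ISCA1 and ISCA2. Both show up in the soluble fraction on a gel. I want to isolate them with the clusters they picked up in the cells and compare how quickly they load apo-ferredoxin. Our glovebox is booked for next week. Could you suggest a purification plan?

Purify ISCA2 in the box, but start ISCA1 cold in air. It can precipitate anaerobically yet keep a nearly full, transferable [2Fe–2S] cluster on the bench. Results vary between labs, so first try part of each pellet both ways in identical buffers.

Compare UV-visible spectra before yields, because air can change a cluster's type or binding site without removing it. If they match, choose whichever gives more soluble, loaded protein. If they differ, default to anaerobic purification. If only air works, verify cluster type independently by whole-cell Mössbauer spectroscopy. Run all ferredoxin transfers anaerobically.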